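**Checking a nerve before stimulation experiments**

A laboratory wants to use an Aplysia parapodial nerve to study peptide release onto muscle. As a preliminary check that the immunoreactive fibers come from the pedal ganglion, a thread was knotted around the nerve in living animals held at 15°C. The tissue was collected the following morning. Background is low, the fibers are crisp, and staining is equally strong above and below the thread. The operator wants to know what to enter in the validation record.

Recording "mixed origin" or "peptide not transported" would treat an inconclusive preparation as a finding. Axons separated from their cell bodies can stain normally the next day, even if every one comes from the same end.

**Likely cause:** The tissue was fixed too soon. Transport rates predict rapid accumulation at a ligature, but immunostaining may never reveal it. The signal to seek is fading of the disconnected segment, probably through degeneration, and this takes days.

**Remedy:**

1. Anesthetize fresh animals and keep them in cooled, aerated seawater during surgery.
2. Expose the nerve through a small incision. Tie 6-0 silk halfway between the ganglion and the first branches, firmly enough to sever the axons. Preserve the matching nerve on the other side.
3. Suture, seal with cyanoacrylate, and check that feeding resumes after about a day.
4. **Allow 72 hours at 14-16°C before fixing.** Two days may give erratic results. Reserve some animals for a longer interval if possible.
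5. Dissect both nerves with their ganglia attached. Fix overnight in 0.1 M phosphate buffer containing 4% paraformaldehyde, 0.2% picric acid and 25% sucrose.
6. Stain the nerves together and judge the full length of each segment against the intact nerve. Otherwise, a normal segment beside a faded one can pass for accumulation.

**Interpretation:** A pale segment toward the parapodium supports central cell bodies. A pale segment toward the ganglion points to mostly peripheral ones. Neither reading requires the other segment to brighten. Leftover fibers could be degenerating slowly or arriving from the opposite end.

**If doubt remains:** The three-day interval comes from limited experience with one peptide in the esophageal nerve, so treat it as a starting point here and examine the later animals. Verify the source by combining biocytin backfills with immunostaining. Repeat the fills several times, since they often miss small cells.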